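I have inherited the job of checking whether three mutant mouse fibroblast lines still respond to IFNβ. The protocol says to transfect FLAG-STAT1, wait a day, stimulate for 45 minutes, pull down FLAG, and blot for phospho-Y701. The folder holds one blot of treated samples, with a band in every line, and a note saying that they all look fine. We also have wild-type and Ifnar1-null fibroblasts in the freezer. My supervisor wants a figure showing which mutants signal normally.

I can't call any of them normal yet. Overexpression itself can put phosphate on Y701, and FLAG beads would bring that protein down too. Even a badly impaired line could give this band.

My instinct is to blame any background on interferon provoked by plasmid DNA, but that predicts blank Ifnar1-null lanes, which I mustn't assume. Receptor-independent background has limited support, and some systems behave cleanly for unknown reasons. I need to test ours.

The biggest improvement is to skip transfection and blot endogenous STAT1. I'll thaw both control lines and run all five genotypes with and without IFNβ. I'll calculate phospho over total, then treated over untreated, expecting well above one for wild type and about one, or no signal, for the null.

If the figure needs FLAG, I'll pilot decreasing plasmid doses alongside empty-vector and untransfected wells, scoring tagged and native bands separately in the inputs. The native band can also light up in transfected cultures. Dose-dependent signal in the null would implicate overexpression. Lowering the dose isn't a proven fix, so I'll accept it only if the null is faint and wild type clearly responds.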